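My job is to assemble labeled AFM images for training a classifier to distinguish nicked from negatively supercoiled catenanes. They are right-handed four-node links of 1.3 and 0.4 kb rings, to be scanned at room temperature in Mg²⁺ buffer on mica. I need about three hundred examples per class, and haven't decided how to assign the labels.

Labeling by eye would assume that hidden strain still shows as coiling once a molecule is stuck down. But adsorption can store strain invisibly, leaving a different constraint to decide what looks coiled.

Here most plectonemic crossings vanish on the mica, while the link still induces positive writhe. That probably loops a nicked ring through its partner, with negative supercoiling opposing the loop. If I labeled tangles as supercoiled, I'd teach the classifier the relationship backwards, and it could still score well against my labels.

In this system the nicked molecules favor clusters and the supercoiled ones favor open shapes. So labels must come from the tube: I'll nick half the stock, verify both halves on a gel and deposit them separately. Unlinked nicked and supercoiled plasmids will show how much writhe survives in my buffer. I'll record shape in its own column, including taut, bow-tie and unclassified forms, and keep the untraceable molecules in the set.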